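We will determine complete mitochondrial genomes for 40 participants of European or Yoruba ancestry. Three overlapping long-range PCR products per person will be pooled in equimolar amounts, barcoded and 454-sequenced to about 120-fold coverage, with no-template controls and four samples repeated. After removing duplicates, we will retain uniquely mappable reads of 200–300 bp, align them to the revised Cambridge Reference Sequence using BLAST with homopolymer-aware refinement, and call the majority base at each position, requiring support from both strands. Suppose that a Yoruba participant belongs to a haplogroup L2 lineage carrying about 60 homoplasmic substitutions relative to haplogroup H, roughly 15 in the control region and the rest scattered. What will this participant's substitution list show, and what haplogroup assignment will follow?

BLAST places a read by finding short exact matches and extending them through mismatches, and the consensus base then comes from the participant's reads. Could aligning to a European reference still hide or distort L2 variants? That would require reads divergent enough to be rejected or misplaced. Sixty substitutions across 16,569 bp is about 0.36% divergence, or roughly one mismatch per 250 bp read. The control region averages three or four per read, and even a cluster of eight leaves about 97% identity, which aligns readily. Because the variants are homoplasmic, there is also no competing population of reference-matching molecules for the aligner to favour. At about 120-fold coverage, each variant should dominate the reads on both strands.

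The list will therefore show essentially all 60 substitutions, about 15 in the control region and 45 elsewhere, along with the few positions where the reference itself carries uncommon alleles within haplogroup H. It will include the diagnostic L2 variants, and the participant will be correctly assigned to L2 and the appropriate subclade.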